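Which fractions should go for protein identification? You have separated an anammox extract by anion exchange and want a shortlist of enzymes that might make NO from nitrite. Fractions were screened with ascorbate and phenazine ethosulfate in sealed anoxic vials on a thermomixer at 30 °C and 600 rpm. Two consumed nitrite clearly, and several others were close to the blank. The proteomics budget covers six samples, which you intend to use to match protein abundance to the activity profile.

**Repeat the screen without agitation before choosing.** The shortlist depends on the shape of the activity profile, including its weak shoulders. Mixing seems sensible for a gaseous, probably inhibitory product, but it has been found to decrease activity in "Ca. Kuenenia" preparations. Some apparently empty fractions may therefore contain enzyme. Rely on ample headspace over shallow liquid, from which NO should diffuse in minutes.

1. Make up anoxic reactions containing 200 mM phosphate (pH 6.2), 1 mM ascorbate and 0.2 mM phenazine ethosulfate. Do not acidify further or exceed 2 mM ascorbate, as abiotic reduction can mimic activity.
2. Add each fraction at one-sixth of the final volume. Include the starting extract at 20–40 µg protein per mL, and controls missing protein, ascorbate or mediator, which should show almost nothing.
3. Add nitrite to 0.5 mM and close 0.3 mL portions in 20 mL vials.
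4. Leave them stationary and dark at 30 °C, taking samples over two to four hours. Adjust loading or duration to get measurable, linear depletion.
5. Alongside, shake replicates of one active fraction with their own enzyme-free blanks. Support for the shaking effect is limited, and its magnitude and cause are unknown, so no correction factor can rescue the earlier readings. Return to mixing only if it wins this comparison.
6. Subtract blanks and divide µM/s by mg/mL protein for nkat/mg. Crude extract should be somewhere near 0.7. Compare the summed activity of the whole fractions with the load, bearing in mind that anion exchange may return only about a third or less.
7. Verify the peak by GC-MS with ¹⁵N-nitrite under helium. Molar nitrite loss should equal NO + 2 × N₂O + 2 × N₂ once Henry's law is used to include dissolved gas. There should be hardly any ammonium formed.

Now submit fractions spanning the rise, top and fall of the new profile, with an inactive neighbor. Proteins that track activity are candidates, although co-elution and turnover with artificial donors do not establish their role in the cell.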